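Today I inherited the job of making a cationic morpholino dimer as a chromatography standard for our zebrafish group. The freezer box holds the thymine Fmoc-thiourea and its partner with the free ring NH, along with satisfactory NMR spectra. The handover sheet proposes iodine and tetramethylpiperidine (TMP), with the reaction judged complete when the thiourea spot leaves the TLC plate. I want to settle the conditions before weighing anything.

A quick "complete by TLC" would count thiourea lost to the base as product. Hindered though it is, TMP competes with a morpholino NH for the carbodiimide, and its adducts would be my main impurities. Trimming the charge would not eliminate that route.

I will substitute N-ethylmorpholine, which has no NH to give a stable guanidine. I'll start at 10–20 equivalents, since being generous raises the yield and Fmoc tolerates it. Into dichloromethane go amine, iodine, base and lastly thiourea. Then I'll look for the dimer at the partners' summed masses minus 33.99 Da.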